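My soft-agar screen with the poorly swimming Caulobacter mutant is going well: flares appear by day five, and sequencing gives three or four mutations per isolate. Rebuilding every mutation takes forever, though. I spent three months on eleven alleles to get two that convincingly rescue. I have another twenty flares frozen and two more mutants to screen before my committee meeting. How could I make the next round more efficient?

Sequence the twenty frozen flares before rebuilding anything else, and let recurrence specific to the mutant choose the alleles. Real suppressors tend to hit the same gene or pathway in independent isolates, while passengers scatter, and another genome costs far less time than an allelic exchange.

- Purify one colony per flare, confirm that it swims, and sequence at about 50x alongside the exact parent stock. Subtract parental variants, and look for insertions and copy number changes as well.
- Take three or four independent wild-type colonies through the same five days, and sequence their parent and one edge isolate each, even without flares. Soft agar also favors general improvements in spreading, such as reduced adhesion, so even a gene hit in every flare may not rescue. Give genes hit in both backgrounds low priority.
- Combine the remaining hits with your earlier results and group them by gene, operon and pathway. Favor independent hits in a pathway that could offset your defect, even if each gene appears once. Identical changes from one starter culture may be siblings.
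- Rebuild one representative from each of the top three or four groups. A few controls can miss a general adaptation, so first Sanger sequence any doubtful gene in more wild-type edge isolates. New hits in your two validated genes can usually wait.
- Where stops or frameshifts suggest loss of function, put the wild-type gene on a low-copy plasmid in the suppressor and see whether poor swimming returns. Transducing an existing marked knockout into the parent with phiCr30 is also quick. For suspected gain of function, express the mutant allele in the parent.
- For an interesting isolate with no recurrent hit, transduce a marker linked to each candidate's wild-type allele into it, and see which one removes suppression in some transductants.

Start the two new screens now, alongside the wild-type controls, using a separate colony for each inoculation and keeping one flare from each. Pick flares as soon as they appear and minimize passaging to limit extra mutations. A quick look at swimming in liquid helps distinguish better spreading from restored motor function.

Run the remaining constructions as one batch, and score them before new flares arise, with the parent and original suppressor on the same plate, using empty-vector controls where needed. For your committee, several independent alleles specific to the mutant plus one validated example per pathway will make a convincing story.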